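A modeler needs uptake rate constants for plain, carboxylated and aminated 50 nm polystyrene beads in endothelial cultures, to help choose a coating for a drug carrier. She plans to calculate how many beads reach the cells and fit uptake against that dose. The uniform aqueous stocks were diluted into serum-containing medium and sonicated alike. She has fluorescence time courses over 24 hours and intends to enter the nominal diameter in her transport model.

A fitted uptake constant depends on the calculated arrival rate. Diffusion scales as 1/d, where d is diameter, and settling scales as d² times excess density. Entering 50 nm therefore assumes single beads.

Sonication can break that assumption selectively, aggregating aminated beads in serum-containing medium while sparing the others. The fit would assign the resulting delivery difference to the coating. Nor does low charge make clumping inevitable, because vortexed aminated beads can start mostly single near zero zeta potential.

It follows that she must vary mixing while holding the medium fixed. She should split fresh dilutions, vortex one part, sonicate the other, and immediately measure both by light scattering against medium alone. Evidence across conditions is sparse, so this check is essential.

If only sonication broadens the distribution, she should repeat that exposure with freshly vortexed beads. If both parts are poor, medium, concentration and stock need attention. Before fitting, each type should reproducibly show one main peak near bead size, polydispersity around 0.2 or below, and mostly singles by electron microscopy. If resizing at 24 hours reveals drift, she should favor early points.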